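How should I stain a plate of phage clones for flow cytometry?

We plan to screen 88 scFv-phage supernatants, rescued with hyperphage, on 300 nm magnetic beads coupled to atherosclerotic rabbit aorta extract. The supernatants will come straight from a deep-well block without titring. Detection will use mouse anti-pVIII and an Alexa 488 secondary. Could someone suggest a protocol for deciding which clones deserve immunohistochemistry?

Add the anti-pVIII while the free phage are still in the well. Most people would pellet the beads first, but on these beads that makes background higher and more variable between 10^9 and 10^10 pfu/mL. The extra signal needs no scFv, so a clone that simply produces plenty of phage can pass for a binder. If you spin and wash only after the antibody, background stays low and steady from 10^8 to 10^10 pfu/mL.

1. Incubate 40 µL of beads (about 200 ng of protein) with 100 µL of supernatant overnight at 4°C. Include a known binder, plus phage lacking scFv at 10^8, 10^9 and 10^10 pfu/mL.
2. Add anti-pVIII directly at 1 µg/mL for one hour at room temperature.
3. Spin at 8,000 × g for 10 minutes and wash once in PBS.
4. Stain with the secondary at 3.75 µg/mL and record 10,000 events.

Call a hit when its geometric mean fluorescence reaches twice the averaged control signal. Expect only somewhat over half of the hits to stain tissue, so titre and sequence them, then confirm each on sections.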